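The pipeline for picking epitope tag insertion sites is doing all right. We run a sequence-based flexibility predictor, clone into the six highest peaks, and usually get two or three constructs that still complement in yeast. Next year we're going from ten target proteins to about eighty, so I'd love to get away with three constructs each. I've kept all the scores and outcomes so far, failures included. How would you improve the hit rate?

I'd rerank the peaks using conservation and structure, since flexible loops can still be essential.

1. Favour sites where homologues have natural insertions, and avoid conserved motifs.
2. Use AlphaFold models to keep exposed loops away from interfaces and active sites, and exclude targeting signals and membrane segments.
3. Test these features against your roughly sixty outcomes, leaving out one protein at a time. Keep the rule simple, and see whether its top three include a success more often than the three highest peaks do.
4. Spread the three constructs across different loops or a terminus, with short flexible linkers.

At your present rate, three independent tries would cover about 80% of proteins, probably fewer in practice. Cloning three first, then three more only for failures, would average under four constructs each.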